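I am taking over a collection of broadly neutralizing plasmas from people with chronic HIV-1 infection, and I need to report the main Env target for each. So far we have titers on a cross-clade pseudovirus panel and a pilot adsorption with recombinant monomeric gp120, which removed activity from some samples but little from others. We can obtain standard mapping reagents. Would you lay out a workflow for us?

Above all, test every plasma on single and double N332-supersite glycan knockout pseudoviruses, including the samples your pilot failed to deplete. Around half of N332-dependent broad plasmas can resist gp120 adsorption, so filtering on depletion would wrongly credit them to other sites.

1. Compare each knockout with its parent, seeking reduced titers in more than three backgrounds, preferably of different subtypes. Include doubles because the antibodies can switch to neighboring glycans.

2. Complete three or four adsorption rounds, separately using gp120 from several strains each plasma neutralizes. Across your panel, calculate control ID50 divided by treated ID50, and score values above two as effects. Weak depletion leaves N332, the apex, the gp120-gp41 interface and the membrane-proximal external region (MPER) open. Only the CD4-binding site becomes unlikely, on thin evidence. Successful depletion does not exclude the apex or interface.

3. Meanwhile, test apex positions 160, 166, 169 and 171, because many apex responses do not need the N160 glycan. Add interface mutants for unexplained activity. Poorer neutralization of kifunensine-grown virus suggests glycan involvement without locating it.

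4. Verify MPER candidates by peptide competition against HIV-1 strains. Verify CD4-binding-site candidates by competing neutralization with a resurfaced core, or by blocking adsorption with a non-broad antibody to that site. HIV-2 chimera neutralization and core binding alone greatly overcall these respective sites.

5. Weigh all assays together, naming the dominant target from the median titer loss and the fraction of viruses affected. Consistent knockout losses take precedence over unsuccessful adsorption. Allow mixed calls, and expect roughly a tenth to stay undefined.

Experience with depletion-resistant N332 activity differs among groups, and some find none, so tabulate adsorption against knockout results for your own plasmas. Mutations can also change Env conformation, which means that proof of an epitope requires isolated antibodies.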